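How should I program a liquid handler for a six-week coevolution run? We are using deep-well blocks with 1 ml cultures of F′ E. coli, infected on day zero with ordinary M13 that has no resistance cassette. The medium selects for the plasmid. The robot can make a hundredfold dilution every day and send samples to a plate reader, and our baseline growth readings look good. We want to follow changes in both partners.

Most people would program 10 µl of culture into 990 µl of medium and watch the growth curves. Unfortunately, M13 can disappear from most wells under that routine, even if it initially speeds growth and F′ is retained. The likely explanation is that daughter cells do not always inherit it. Your reader may give no warning, because those wells can remain fast growers.

Add a reservoir of uninfected ancestor, grown overnight from frozen stock for each run and diluted 1:100. Have the robot dispense 980 µl medium, 10 µl from that reservoir and 10 µl from the previous well, including for uninfected controls. Ancestral cells divided by total inoculated cells should be about 0.01, so adjust for unequal culture densities. These newcomers probably keep infection going while displacing few evolving hosts. Nobody has established the best fraction, and you can check yours by piloting several alongside zero.

Schedule filtration of samples from all wells every five transfers and on the last day. Spot 2 µl on susceptible ancestor in 0.7% top agar, and use PCR to look for phage genes in cultures that score negative.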